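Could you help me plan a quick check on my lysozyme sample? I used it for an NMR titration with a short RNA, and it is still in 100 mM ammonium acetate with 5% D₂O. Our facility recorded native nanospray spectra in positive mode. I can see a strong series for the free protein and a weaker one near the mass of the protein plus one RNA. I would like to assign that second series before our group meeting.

Go ahead with a standard assignment. D₂O can nearly abolish protein signals in negative mode, apparently by promoting sodium adducts, and that situation calls for a matched H₂O control. You recorded positive ions, so at 5% D₂O you should expect only a small mass shift and some isotope broadening.

Determine the charges from neighboring peaks, deconvolute both series, and subtract the free protein's mass from the larger one. If the difference matches your RNA, allowing for deuterium, report a detected 1:1 complex. Use your titration to judge the affinity.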